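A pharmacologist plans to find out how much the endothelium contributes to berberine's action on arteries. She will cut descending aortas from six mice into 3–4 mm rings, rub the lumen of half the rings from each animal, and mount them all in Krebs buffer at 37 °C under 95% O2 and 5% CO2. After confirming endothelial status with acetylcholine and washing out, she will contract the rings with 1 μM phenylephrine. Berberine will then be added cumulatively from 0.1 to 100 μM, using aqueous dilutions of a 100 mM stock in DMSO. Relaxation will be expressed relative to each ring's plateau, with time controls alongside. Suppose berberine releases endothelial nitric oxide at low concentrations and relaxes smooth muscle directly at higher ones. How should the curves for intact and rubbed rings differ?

The intact rings should begin relaxing at lower berberine concentrations, so their curve will lie to the left of the curve for rubbed rings. The gap should be clearest at low to middle concentrations and narrow towards 100 μM. If the direct action is strong enough by then, both groups will reach a similar maximum.

At low concentrations, nitric oxide from intact endothelium diffuses into the smooth muscle, activates soluble guanylyl cyclase and raises cyclic GMP, which lowers tone. Rubbed rings lack this source and should stay close to their time controls. At higher concentrations, berberine acts on the muscle itself, so the rubbed rings also relax and begin to catch up. The intact curve may look broad or biphasic because it combines two actions, whereas the rubbed curve should show a single phase with a higher EC50.

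The vehicle could contribute some relaxation in principle, but 100 μM from a 100 mM stock gives only about 0.1% DMSO. That has little effect on aortic tone, reaches both groups equally, and is far lower at the concentrations where the curves first separate.

The difference between the curves therefore estimates the endothelial contribution at each concentration. With each ring normalised to its own plateau and drift checked against the time controls, she can compare intact and rubbed responses as pairs within each of the six mice.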